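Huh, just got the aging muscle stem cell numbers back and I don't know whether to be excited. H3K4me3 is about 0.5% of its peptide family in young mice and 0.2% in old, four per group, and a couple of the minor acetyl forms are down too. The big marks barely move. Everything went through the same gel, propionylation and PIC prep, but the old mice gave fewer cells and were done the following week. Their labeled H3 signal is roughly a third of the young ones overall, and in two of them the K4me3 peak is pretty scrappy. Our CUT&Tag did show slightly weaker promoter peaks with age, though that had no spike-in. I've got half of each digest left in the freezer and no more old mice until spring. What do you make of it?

I wouldn't get excited yet. Age is confounded with prep week and input, and weak peaks often lose area disproportionately near the detection limit. Rare marks falling while abundant ones hold steady is just what a threefold weaker sample can produce. CUT&Tag without a spike-in adds little support.

Before touching the old digests, dilute a little of two or three young ones to the old H3 signal, and threefold below that, and inject them in triplicate with the original method. If 0.5% slides toward 0.2%, measurement alone could explain your result. Also compare PIC labeling and propionylation between batches in the existing files, since K4me3 peptide that misses PIC is barely retained.

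Then run all eight in one randomized block at matched H3 load, using targeted PRM for the K4 forms and those acetyl peptides. Set it up on young material first, ideally with heavy peptide standards derivatized to match.

If the dilutions hold steady and the gap survives with clean peaks, it's a promising lead, though reinjection can't undo losses during prep. Test those by taking young or cultured cells through the whole procedure at both cell numbers. In spring, process equal cell numbers from both ages together, and save some for spike-in CUT&Tag.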